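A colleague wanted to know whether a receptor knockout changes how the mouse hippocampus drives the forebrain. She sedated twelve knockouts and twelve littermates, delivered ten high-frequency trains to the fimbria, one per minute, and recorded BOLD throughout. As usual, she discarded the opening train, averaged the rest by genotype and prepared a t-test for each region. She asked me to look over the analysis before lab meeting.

The discarded train matters, because such stimulation can trigger afterdischarges. In about half of sedated rats, the first hippocampal response stays elevated, and even late responses differ, so unequal proportions could mimic a genotype effect. That evidence is limited, so she should check her mice. Blind to genotype, she should plot first-response recovery times and, if two clusters appear, label sessions prolonged or brief. She should then average trains five to ten per mouse and compare genotypes within each class. Class counts and her pooled test belong alongside, since genotype might alter afterdischarge probability.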